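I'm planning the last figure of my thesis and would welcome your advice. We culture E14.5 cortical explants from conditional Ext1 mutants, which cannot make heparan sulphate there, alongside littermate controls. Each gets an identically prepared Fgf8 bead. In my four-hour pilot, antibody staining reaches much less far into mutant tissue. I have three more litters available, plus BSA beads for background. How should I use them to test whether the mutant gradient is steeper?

Spread each genotype across one-, two- and four-hour fixations, stained together. Simply repeating the pilot could mislead you, because tissue lacking heparan sulphate can run its bead down within hours, concealing substantial early spread. Support for this is limited and comes from enzyme treatment, so check it directly in your mutants.

For every explant, quantify a thin strip just within the bead boundary, adding a shorter exposure for all groups if needed. Quantify tissue in 10 µm steps to 200 µm. Remove the respective BSA backgrounds and express values relative to the mean first ring of one-hour controls.

Analyse the beads before the gradients, using genotype and time as factors and examining confidence intervals. Should mutant beads dim, present that as a finding and test steepness at the preceding, matched times.

For those profiles, calculate area and try log I = a + b log d, with intensity I and distance d, checking residuals against an exponential. Compare b for steepness. The intercept a comes from tissue, so it cannot substitute for measuring the bead.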